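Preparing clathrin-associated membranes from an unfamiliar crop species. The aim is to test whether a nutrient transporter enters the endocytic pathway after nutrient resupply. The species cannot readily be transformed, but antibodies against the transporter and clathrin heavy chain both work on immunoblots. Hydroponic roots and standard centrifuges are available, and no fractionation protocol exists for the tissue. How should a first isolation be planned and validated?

Start with a small coated-vesicle enrichment by centrifugation, since an antibody that works on blots may not capture native clathrin. Compare starved roots with roots resupplied for about 10 and 30 minutes, after piloting on one batch.

Homogenise 10 to 20 g of fresh roots in two volumes of cold 100 mM MES at pH 6.5, 0.3 M sucrose, 1 mM EGTA, 0.5 mM magnesium chloride, 1 mM DTT, protease inhibitors and 1% PVPP. Clear at 1,000 g and 10,000 g for 10 minutes each, then pellet at 30,000 g and 100,000 g for an hour each. Resuspend the faster pellet gently without sucrose, mix with an equal volume of 12.5% Ficoll and 12.5% sucrose, and spin at 40,000 g for 40 minutes. Coated vesicles stay in the supernatant, so dilute it fivefold and pellet again.

The slower pellet may hold more clathrin-associated cargo, because plant vesicles retain clathrin into the larger early endosomes. This is uncertain for roots, so try antibody capture from portions of both pellets and choose by transporter in the eluates, since crude blots can mislead.

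Keep every fraction and blot for clathrin, transporter and contaminant markers such as BiP, without boiling transporter samples. Look for clathrin enrichment, contaminant depletion and, ideally, coated vesicles by negative-stain EM. A rise in transporter relative to clathrin across three preparations supports endocytosis, especially if it persists with cycloheximide, since clathrin also carries traffic from the TGN.

Without an ultracentrifuge, test capture from the 30,000 g pellet or 10,000 g supernatant using clathrin antibody on magnetic beads, alongside nonimmune IgG. Passage through coated vesicles is brief, so follow a negative result with root immunolocalisation.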